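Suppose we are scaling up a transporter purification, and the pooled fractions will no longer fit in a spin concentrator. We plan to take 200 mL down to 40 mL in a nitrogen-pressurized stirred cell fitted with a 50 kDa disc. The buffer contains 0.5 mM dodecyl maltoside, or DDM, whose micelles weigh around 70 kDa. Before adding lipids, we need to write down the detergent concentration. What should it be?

Many of you will say 2.5 mM, because the micelles exceed the cutoff. But consider what happens in centrifugal devices. Concentrate protein-free 0.5 mM DDM four- to fivefold in a 50 kDa Vivaspin, which uses polyethersulfone, and the level stays put. Do it in a 50 kDa cellulose Amicon and it roughly triples. The rating is identical, and neither gives your answer. Starting concentration can change retention as well.

That behavior is known for those spin devices. For our stirred cell it is a reason to check, and we cannot borrow either number.

So run buffer alone through the cell, using the planned disc, pressure, stirring, temperature and fivefold reduction. Assay feed and retentate by proton NMR against 1 mM DSS, comparing integrals per proton for the maltoside signal at 5.34 ppm and correcting for dilution. That gives a first estimate of free detergent. Add what the protein binds, usually under 2 g per gram, and confirm once with real sample, since protein or lipid may alter retention. The measured value is what we will write down.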